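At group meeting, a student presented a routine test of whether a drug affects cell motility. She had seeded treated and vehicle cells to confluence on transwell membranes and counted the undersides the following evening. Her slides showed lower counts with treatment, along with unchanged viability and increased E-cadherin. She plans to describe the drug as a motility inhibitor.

The increased E-cadherin matters because stickier cells can anchor each other atop a confluent membrane, masking or even reversing a gain in motility. She should use about 2 × 10⁴ cells per 24-well insert, even if they migrate poorly, and include 2 × 10⁵ for comparison. She should fix both densities together as soon as whole-membrane counts are usable, within one doubling time and while both sparse groups remain mostly single. Crowding does not always distort results, but if the drug-to-vehicle ratios disagree, both need reporting, and the sparse ratio better reflects individual movement.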